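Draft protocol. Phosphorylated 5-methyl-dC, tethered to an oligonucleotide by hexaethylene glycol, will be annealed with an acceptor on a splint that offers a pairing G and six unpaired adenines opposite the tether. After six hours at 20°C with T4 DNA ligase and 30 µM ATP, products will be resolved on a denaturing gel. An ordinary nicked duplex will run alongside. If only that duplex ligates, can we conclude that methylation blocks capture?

Comments. Inactive enzyme would be ruled out by the nicked duplex.

However, only the test reaction relies on a leash to deliver one end to the other. When a rigid neighbour props the gap wider than the leash allows, joining fails, probably for lack of contact, whatever the end carries.

Six adenines seem to do this to hexaethylene glycol, since they leave even unmethylated dC only around 1% ligated. An empty lane would therefore say nothing about methylation.

The unpaired bases must lie within the tether's span or loop away. Six thymidines work some forty times better than six adenines, and two bases fit best. Revise as follows.

1. Replace the six adenines with two thymidines.
2. Add tethered, unmethylated dC on the same splint, expecting about 90% in six hours.
3. Run both time courses with 3.3 µM substrate, 4 µM ligase and 1.25 equivalents each of splint and acceptor.
4. Quantify substrate, adenylate and product, and blame methylation only if the unmethylated control ligates well and the methylated substrate lags.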